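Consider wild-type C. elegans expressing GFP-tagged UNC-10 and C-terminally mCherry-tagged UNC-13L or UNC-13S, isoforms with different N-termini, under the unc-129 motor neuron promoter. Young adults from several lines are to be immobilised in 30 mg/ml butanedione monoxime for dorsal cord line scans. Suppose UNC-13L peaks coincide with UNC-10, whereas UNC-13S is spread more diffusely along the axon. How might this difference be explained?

Let's follow the red signal from gene to line scan. Both isoforms are made in the same DA and DB motor neurons and travel to the dorsal cord, where UNC-10, the worm's RIM, marks active zones. Protein that is captured there gives peaks, and the remainder spreads along the axon.

We might first worry that mCherry disrupts UNC-13L. But the tag sits on the C-terminus shared by both isoforms, away from the regions that differ, and damage would hardly be expected to create precise active-zone targeting. We would need mutant rescue to claim normal release, but the localisation comparison asks less of the fusion.

Next, could UNC-13S shed its tag or overflow its binding sites? Either would give diffuse fluorescence, but it would have to affect much of the short isoform while sparing the long one. With the same fusion junction, the same promoter and several lines, that is a less likely explanation. Both are also immobilised identically, and the UNC-10 puncta show us that active zones remain resolvable.

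So we can best explain the difference by the N-termini. UNC-13L carries a C2A domain that binds the zinc finger of UNC-10 and, with neighbouring sequence, anchors it at the active zone. UNC-13S lacks that region and so spreads more widely. This would place UNC-13L nearer the sites of calcium entry, although imaging alone doesn't establish the effect on release. We could test the targeting by deleting the long N-terminus or grafting it onto UNC-13S.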